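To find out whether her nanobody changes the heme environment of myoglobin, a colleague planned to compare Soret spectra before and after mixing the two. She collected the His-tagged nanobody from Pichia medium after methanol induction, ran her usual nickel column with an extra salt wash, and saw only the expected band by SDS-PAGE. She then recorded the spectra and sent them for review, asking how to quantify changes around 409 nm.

Those spectra cannot be interpreted until she scans the nanobody alone. Despite the clean lane and extra salt, it may retain a yellow Pichia pigment whose broad absorbance near 400 nm overlaps the Soret band. Once myoglobin is added, the heme makes that contribution hard to recognize.

If the scan shows pigment, I recommend a fresh preparation with a 1% lauryldimethylamine N-oxide (LDAO) wash. The identity of the detergent is crucial, as Triton X-100 leaves the color behind.

She should exchange the medium into PBS by dialysis and capture the nanobody on Ni-NTA. Three washes follow, each in pH 8.0 buffer containing 20 mM Tris and 150 mM NaCl. The first is 20 column volumes with 20 mM imidazole, the second is 20 with 1% LDAO, and the third is 30 with neither. Imidazole at 300 mM then releases the protein.

Before remixing, she should confirm that absorbance at 350–500 nm has disappeared. Few nanobodies have been treated this way, so binding and yield need comparing with her original batch. She should also remove the imidazole and measure remaining LDAO, since either could perturb myoglobin.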